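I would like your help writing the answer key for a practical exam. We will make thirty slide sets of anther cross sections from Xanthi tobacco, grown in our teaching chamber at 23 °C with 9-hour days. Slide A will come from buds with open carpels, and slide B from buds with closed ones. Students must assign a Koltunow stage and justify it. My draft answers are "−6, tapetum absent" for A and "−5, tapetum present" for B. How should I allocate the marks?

Each slide will get its letter from the pistil, while the tissue your students see comes from the anther, and in your chamber those organs depart from the table's schedule. The inner tapetum forms while the carpels are still open. Buds with nearly touching tips will therefore give you A slides with stage −5 anthers, and your key would penalise students who read them correctly.

Settle the slides before the marks. Embed the buds individually and keep a record of carpel fusion for each. Examine a section from every block, noting the inner and outer tapetum separately. For A, choose blocks whose anthers fit stage −6 and have neither layer. For B, choose stage −5 anthers with a recognisable tapetum, whatever the pistil looked like. Some will have distinct sporogenous cells and an inner tapetum but no outer one, so tell the class beforehand that the inner layer alone counts.

Then write the key from the checked slides. Award most of the marks for identifying the layers actually visible, and the remainder for an anther stage consistent with them.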